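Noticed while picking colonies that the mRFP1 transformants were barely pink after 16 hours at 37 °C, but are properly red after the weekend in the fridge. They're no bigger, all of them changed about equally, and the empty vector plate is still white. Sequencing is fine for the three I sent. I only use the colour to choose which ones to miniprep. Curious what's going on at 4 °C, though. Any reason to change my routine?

That's normal for mRFP1, and there's no reason to change your routine. The protein only turns red after it folds and its chromophore goes through oxygen-dependent maturation. In a fast-growing colony, much of the protein is newly made and the interior is short of oxygen, so colour lags behind expression. It also takes a lot of mature protein to see by eye.

In the fridge, growth essentially stops and the cells use much less oxygen, but maturation carries on slowly. The protein already made catches up, so the colonies get redder without getting bigger. An even change across the plate, a white empty vector control and good sequences all fit.

If you can tell pink from white at 16 hours, keep picking then. When it's hard to call, leave the plate on the bench for a few hours and pick in the afternoon for your overnight cultures. Holding it over white paper beside the empty vector plate helps, as does green light with a red viewing filter. The pellet gives you another free colour check before you miniprep.

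Colonies that have spent the weekend at 4 °C are also fine to pick.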